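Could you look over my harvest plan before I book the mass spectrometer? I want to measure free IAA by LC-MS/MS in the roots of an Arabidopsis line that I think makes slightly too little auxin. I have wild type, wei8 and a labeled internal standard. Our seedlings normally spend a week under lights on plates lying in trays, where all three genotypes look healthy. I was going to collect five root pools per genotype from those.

Grow your harvest material on upright plates, giving it three days of darkness and then four of constant light. Flat, continuously lit plates can conceal a mild auxin defect, whereas this regime makes even wei8 lose root direction and meristem integrity.

That observation rests mainly on images of a single mutant, so run a pilot first. Wild type should grow straight down, while wei8 should wander and show degenerating tips. If they look alike, compare orientations and light schedules. Harvest all your pools under whichever combination distinguishes them most clearly.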